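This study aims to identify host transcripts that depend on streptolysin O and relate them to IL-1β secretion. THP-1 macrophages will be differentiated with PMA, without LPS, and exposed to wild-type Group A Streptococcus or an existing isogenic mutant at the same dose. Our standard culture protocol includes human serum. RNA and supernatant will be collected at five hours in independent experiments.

Rationale. Equal doses may leave our strains at different intracellular loads. This cell model internalizes markedly more of a streptolysin O mutant than of wild type, though that may not hold for every such mutant. Opsonization adds to its uptake and removes most of its IL-1β deficit. A single contrast in serum could thus miss a contribution to secretion, and we will check whether transcripts are similarly affected.

Design. Strain will be crossed with growth to log phase in the presence or absence of 1:200 pooled human serum. A 30-minute infection at MOI 10 will be followed by 100 µg/mL penicillin with 50 µg/mL gentamicin. After 1 hour, counting wells will receive four washes and 0.025% Triton, and lysates will be plated. The remaining wells will stay in antibiotics for RNA, IL-1β and a final colony count. Differential staining before and after permeabilization will help distinguish entry from early killing.

Primary analysis. Expression and secretion will be modelled with terms for experiment, strain, serum and the strain-by-serum interaction. Each strain contrast will be presented beside its loads. Where initial load and survival agree, it will be described as made at comparable load.

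Unequal loads. All four groups will be repeated with cytochalasin D or vehicle, including uninfected controls, and plating will verify inhibition in both strains. Responses that persist unchanged will not be attributed to uptake. For responses that diminish, uptake will be considered a reasonable contributor, with no claim about activity per bacterium. If the drug disturbs baseline expression too much, we will instead titrate inocula to matched loads and disclose the unequal extracellular doses. We will not divide responses by colony counts, since secretion need not scale with ingestion.

Reporting. Contrasts at unequal load that lack either follow-up will be listed as differences at equal input, including those obtained without serum. Only candidates supported at comparable load or by those controls will advance to validation as streptolysin O-dependent.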